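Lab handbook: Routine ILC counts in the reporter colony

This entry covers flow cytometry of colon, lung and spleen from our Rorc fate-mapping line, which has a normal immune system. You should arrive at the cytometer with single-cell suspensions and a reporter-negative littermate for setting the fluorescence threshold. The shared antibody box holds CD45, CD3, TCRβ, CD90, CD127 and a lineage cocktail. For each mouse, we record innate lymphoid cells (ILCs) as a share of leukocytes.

The usual practice is to count reporter-positive cells lacking CD3 and TCRβ, but roughly 40–80% of them can be T cells. Abundant αβ T cells share the reporter and can lose both surface markers together. CD90 and CD127 cannot help, since both cell types express them.

1. Add CD5 to the stain, because it stays high on T cells with little surface receptor. Give it its own channel if possible, as a dump channel obscures dim cells.
2. Gate live CD45-positive singlets that are reporter-positive and negative for lineage, CD3 and TCRβ, which removes the obvious T cells.
3. Plot CD5 and keep only the negative cells. Use a fluorescence-minus-one control to define background and the sample's T cells to define positive staining.
4. Record the CD5-positive fraction, f, and calculate corrected frequency = apparent frequency × (1 − f). Repeat for every mouse and organ, because the range above is thinly supported and varies with tissue and panel.
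5. Include the CD5 plot in your report, so that others can judge the separation.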